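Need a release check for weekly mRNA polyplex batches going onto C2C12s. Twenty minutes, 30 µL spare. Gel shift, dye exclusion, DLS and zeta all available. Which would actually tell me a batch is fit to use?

Use DLS as the main check, with a quick dye exclusion reading alongside. DLS catches aggregation and poor mixing, while dye exclusion catches unbound RNA. Neither proves potency, but together they show whether a batch resembles those that worked.

Put about 20 µL in a low-volume cuvette, diluting consistently in formulation buffer if needed, and take three short runs at a fixed time after mixing. Reasonable starting limits are a diameter within 20% of your good batches, a PDI below 0.3 and a similar count rate.

Meanwhile, dilute 2 to 5 µL into RiboGreen's range and read it against a blank and the same amount of free mRNA. Aim for under about 10% accessible RNA, or your established value. The free RNA must read brightly, since missing RNA also looks like perfect binding.

Skip routine zeta, which uses more sample, changes little once polymer is in excess and can look normal in an aggregated batch. Keep gel shift for troubleshooting, as it is slow and largely duplicates the dye result. If a batch fails, repeat the reading once, then remake it.

Check integrity once per mRNA lot, and run a reporter well each week to tie your limits to expression. Check viability in that well too, since aggregates of lipid-modified polymers can express strongly while harming cells. Keep the C2C12s at consistent passage and below about 70% confluence, since differentiation can make a good batch look bad.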